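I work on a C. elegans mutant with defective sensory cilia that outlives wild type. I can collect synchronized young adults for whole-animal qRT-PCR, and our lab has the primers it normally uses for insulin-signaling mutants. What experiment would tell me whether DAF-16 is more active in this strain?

Make genes that DAF-16 represses the core of the experiment. A sensory mutant can depend on DAF-16 without raising sod-3 or mtl-1, so your usual primers risk a false negative.

1. Assay dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5 for decreases, and sodh-1, sod-3 and mtl-1 for increases. Include daf-2 as a control.

2. Grow three or more biological replicates on identical food and normalize to several reference genes. Average −ΔΔCt within each class. A shared fall of twofold or more suggests activation even without any induction.

3. Because these genes have other regulators, cross your mutation into daf-16 and daf-12 nulls and compare each double with its single null. Attribute to DAF-16 only those changes that weaken without it, with a significant interaction by two-way ANOVA on ΔCt.

4. See whether either null removes the lifespan extension.

The panel comes mainly from one daf-10 allele and transfers only partly. If your strain is uncharacterized or the panel is flat, profile genome-wide and test each direction separately against DAF-16 target lists.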